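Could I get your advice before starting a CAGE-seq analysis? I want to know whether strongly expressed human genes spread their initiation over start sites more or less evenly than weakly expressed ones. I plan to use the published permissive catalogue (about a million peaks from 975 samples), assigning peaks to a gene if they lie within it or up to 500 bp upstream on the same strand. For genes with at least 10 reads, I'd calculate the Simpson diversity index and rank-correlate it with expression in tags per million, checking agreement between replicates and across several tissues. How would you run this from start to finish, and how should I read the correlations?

With Simpson diversity defined as one minus the sum of squared peak proportions, the obvious reading is that a negative correlation means strongly expressed genes concentrate initiation at fewer sites, while a positive one means they spread it more widely.

What could undo that? My first thought is read depth, since weak genes have fewer reads with which to reveal their sites, and replicates would share that bias. But I can put a size on it. The simple estimate falls short by a fraction 1/N, which is 10% at ten reads and 1% at a hundred. For a true diversity of 0.5, that is at most 0.05, which is small against the range genes can span. It could add a faint positive correlation, but it would work against a negative one. It also disappears if you calculate diversity as 1 − Σn(n − 1)/[N(N − 1)], where n is each peak's count and N is the gene's total. The permissive catalogue will give strong genes extra minor peaks, but rarely used sites barely move this index.

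So I'd put the peaks and annotation on the same genome build, assign peaks by your strand and distance rule, and drop those that match more than one gene. Within each library, I'd keep genes with at least ten reads, calculate diversity from raw counts with that formula, and sum tags per million for expression. Then I'd compute Spearman's correlation with a bootstrap interval over genes, plot diversity across expression bins, and compare replicates and tissues separately. With thousands of genes, almost anything will be significant, so judge the size and consistency of the correlation.

Run that way, the obvious reading holds. A consistent negative correlation means strong genes rely more on a dominant start site, a positive one means they share initiation more broadly, and a value near zero means little overall trend.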